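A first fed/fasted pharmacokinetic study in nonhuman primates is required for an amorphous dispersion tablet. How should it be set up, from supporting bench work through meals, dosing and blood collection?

I'd run a randomized crossover in six cynomolgus monkeys, giving the tablet and a crystalline control both fed and fasted, with ethics approval and a week's washout (at least five half-lives).

- Beforehand, confirm tablet assay, amorphous state and two-stage dissolution in fasted and fed media, and validate the plasma assay.
- For enteric polymers, especially HPMCAS-HF, test FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, the fed monkey's intestinal range. Poor low-pH release with crystals in the residue warns of lower, later fed exposure.
- Fast animals overnight with water available. Feed the fasted group four hours after dosing.
- Give the fed group a standardized high-fat meal 30 minutes before dosing. Acclimate them first and record intake, or gavage a liquid meal.
- Dose intact tablets to conscious animals with 5 mL/kg water, checking cheek pouches.
- Collect 0.5 mL blood predose and at 0.5, 1, 2, 3, 4, 6, 8, 12, 16, 20, 24 and 48 hours.

Report paired AUC and Cmax ratios with 90% confidence intervals, plus Tmax.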